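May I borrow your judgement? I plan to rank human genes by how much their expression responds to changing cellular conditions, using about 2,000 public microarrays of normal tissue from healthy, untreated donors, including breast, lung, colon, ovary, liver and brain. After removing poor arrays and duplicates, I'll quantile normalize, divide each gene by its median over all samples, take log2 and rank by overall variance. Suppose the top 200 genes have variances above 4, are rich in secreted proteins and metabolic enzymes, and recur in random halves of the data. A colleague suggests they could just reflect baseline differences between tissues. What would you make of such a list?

Let me think about what actually varies across these arrays. The donors are healthy and untreated, so the main difference between samples is the organ they came from. Dividing by a gene's overall median shifts its log values but leaves the gaps between tissues intact.

Could those gaps give a variance above 4? Take a gene that is perfectly steady in liver, at 256 times its signal elsewhere, or eight log2 units. If liver makes up a tenth of the samples, its variance is roughly 0.1 × 0.9 × 64, or 5.8, without any response at all. Secreted proteins and metabolic enzymes, such as albumin and the cytochrome P450s, are just what that would select. Random halves contain the same tissue mixture, so they would return the same genes.

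Subtracting each tissue's mean should collapse most of that variance, although the remainder would still include donor, cell composition and laboratory differences. To rank responsiveness, you need perturbed samples with matched controls in the same cell type. I would read your 200 as mainly tissue-specific genes.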